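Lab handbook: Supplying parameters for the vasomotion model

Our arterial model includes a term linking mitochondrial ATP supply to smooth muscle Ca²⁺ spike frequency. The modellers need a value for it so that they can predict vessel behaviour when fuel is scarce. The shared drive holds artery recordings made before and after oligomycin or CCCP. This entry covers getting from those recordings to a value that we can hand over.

1. Do not fit the term to raw oligomycin inhibition. The drug can raise reactive oxygen species (ROS), which themselves suppress spikes. Part, possibly most, of the fitted ATP dependence could be oxidative.
2. Collect vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM) recordings with and without 10 µM MitoTEMPO. This antioxidant comparison is the essential step, because it exposes the oxidative component.
3. Compute 1 − after/before for frequency in each animal, since cells are not independent. Test the antioxidant's effect directly, with Welch's test for unpaired groups.
4. Assay total ROS and superoxide. One probe may overlook the rise, and leftover inhibition means little unless MitoTEMPO prevented it.
5. Keep CCCP out of the ATP fit, because depolarization may inhibit spikes independently. Verify that depolarization with TMRE.
6. Measure ATP before assigning it the remaining inhibition. Otherwise, mark the parameter as undetermined.
7. Repeat at the temperature and pressure being modelled. Published findings conflict, and support comes from cool, unpressurized vessels.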